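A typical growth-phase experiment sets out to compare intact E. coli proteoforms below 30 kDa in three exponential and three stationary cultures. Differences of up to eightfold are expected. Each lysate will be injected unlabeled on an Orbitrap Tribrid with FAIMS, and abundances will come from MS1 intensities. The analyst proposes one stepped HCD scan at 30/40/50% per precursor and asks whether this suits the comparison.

The choice depends on where the quantitative signal comes from. When small intact proteoforms carry iodoTMT in unequal channels, stepped HCD leaves most cysteine-containing identifications short of six reporters. Pairing 25% CID with 80% HCD is then worth the identifications it costs.

Here the proteins are unlabeled, and their abundances are read before fragmentation. There are no reporters to lose, and MS2 serves only to identify each precursor. An additional high-energy scan would consume time without adding a measurement. Keep the single stepped scan as proposed.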